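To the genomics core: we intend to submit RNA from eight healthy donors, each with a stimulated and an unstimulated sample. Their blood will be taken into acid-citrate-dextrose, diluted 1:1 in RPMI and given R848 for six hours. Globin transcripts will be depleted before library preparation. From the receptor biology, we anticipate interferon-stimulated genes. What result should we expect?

Globin reads can swamp blood libraries, but your depletion covers that. Forecasting a whole-blood response from the receptor alone is less secure, because a ligand's chemistry and surroundings also count. In your format, CpG-C and ORN-8L can yield mostly IL-1/NF-κB genes, without the interferon that work on isolated cells suggests. Laboratories differ on this, so check with a pilot if you ever add either.

That discrepancy, however, concerns oligonucleotides. R848 is a small molecule and, like R837, induces an interferon signature with this very anticoagulant, dilution and timing.

Your forecast therefore stands. Expect IFIT1, ISG15, MX1 and RSAD2 to rise, together with inflammatory genes such as IL1B, IL6 and TNF. Submit the samples as planned, and we will compare each with its donor's unstimulated partner.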